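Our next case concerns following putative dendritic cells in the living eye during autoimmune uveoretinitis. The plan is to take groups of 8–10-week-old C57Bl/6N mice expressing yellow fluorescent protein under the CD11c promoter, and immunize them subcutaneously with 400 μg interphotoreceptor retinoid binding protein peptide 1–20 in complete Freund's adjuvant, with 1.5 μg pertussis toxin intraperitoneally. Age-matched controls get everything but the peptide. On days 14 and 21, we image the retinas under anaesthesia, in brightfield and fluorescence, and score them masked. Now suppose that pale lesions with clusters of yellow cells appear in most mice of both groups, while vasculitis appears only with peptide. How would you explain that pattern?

Let's trace the yellow signal. It reports CD11c promoter activity, which activated microglia and macrophages can show as well as dendritic cells. A cluster therefore marks a response to something, without identifying autoimmunity. Since both groups have clusters, we need a shared cause.

Adjuvant and pertussis toxin can activate retinal myeloid cells, but they would be unlikely to produce discrete pale lesions in most controls. The background fits much better. C57BL/6N mice carry the rd8 mutation in Crb1, unless it has been bred out. This disrupts the outer limiting membrane and produces retinal folds and pale spots, typically inferiorly, well before eight weeks. Microglia and macrophages gather there and can express the reporter. Imaging only on days 14 and 21 would let us mistake those existing lesions for induced ones.

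Our likeliest explanation is therefore rd8 dysplasia in both groups, with genuine peptide-induced uveoretinitis, marked by vasculitis, superimposed in one. We should genotype Crb1, image unimmunized mice and pre-immunization baselines, and look for outer retinal folds by optical coherence tomography or histology. We should then move the reporter onto an rd8-free background such as C57BL/6J. Meanwhile, we cannot score spots or yellow clusters alone as autoimmune disease.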